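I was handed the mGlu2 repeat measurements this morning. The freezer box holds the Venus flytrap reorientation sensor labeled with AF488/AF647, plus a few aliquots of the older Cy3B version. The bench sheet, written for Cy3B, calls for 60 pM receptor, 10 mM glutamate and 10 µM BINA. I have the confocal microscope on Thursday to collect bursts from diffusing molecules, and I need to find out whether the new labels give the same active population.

My first instinct is to follow the sheet, since the binding site is the same. But I will be exciting at 488 nm, where BINA contributes fluorescent background. At 10 µM there are well over a hundred thousand modulator molecules per receptor, so even a feeble glow could hide my bursts. I could subtract the average afterward, but missed molecules would stay missed.

I will therefore make the AF488 samples with 1 µM BINA, pipetting the usual volume from a stock diluted tenfold. Alongside 10 mM glutamate, that should give complete reorientation with bursts I can still pick out.

I have no figure for how bright BINA is, and 1 µM is only a working value, so Thursday starts with two checks. I will measure receptor-free buffer with and without BINA at my acquisition power, looking for a rate far below the burst threshold. Then I will use the Cy3B aliquots to see whether 1 and 10 µM give equal active fractions. If both checks pass, I can correct each sample for its own background and compare populations, noting each dose.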